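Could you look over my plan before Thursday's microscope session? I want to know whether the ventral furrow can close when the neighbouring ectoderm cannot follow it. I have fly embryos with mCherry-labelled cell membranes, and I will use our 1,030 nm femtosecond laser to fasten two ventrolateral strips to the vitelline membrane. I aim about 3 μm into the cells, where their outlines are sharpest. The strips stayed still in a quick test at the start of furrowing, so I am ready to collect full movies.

Change your focal plane before Thursday. At 2–5 μm into the cells, expect strips that resist initially and then detach, letting the furrow close misleadingly. Your test ended before the ectoderm normally moves much.

Aim right where the epithelium meets the vitelline membrane, refocusing along the egg's curve, to get a hold that lasts through invagination. This advice rests on bench experience, so check both strips in every embryo with full-length kymographs. If either starts moving ventrally, stop counting it as held, and recheck your depth first.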